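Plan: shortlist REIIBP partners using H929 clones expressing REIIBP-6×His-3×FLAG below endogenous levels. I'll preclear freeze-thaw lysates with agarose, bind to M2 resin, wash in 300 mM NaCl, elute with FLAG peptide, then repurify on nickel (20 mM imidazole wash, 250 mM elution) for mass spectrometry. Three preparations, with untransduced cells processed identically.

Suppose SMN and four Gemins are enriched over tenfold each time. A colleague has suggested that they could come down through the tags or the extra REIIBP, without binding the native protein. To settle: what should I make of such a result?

Let's ask what tandem purification relies on: a soluble bait at a sensible abundance, and contaminants that behave alike in sample and control. Proteins that stick to M2 resin or nickel are a real problem in mammalian lysates, and SMN components can appear in FLAG backgrounds. Here, though, they must survive 300 mM salt, peptide elution and a second, chemically different capture. Anything doing that without bait would also appear from untransduced cells, so it would not be repeatedly enriched tenfold.

Our control lacks the tag itself, so could SMN bind that? We would need a short peptide to hold the complex through both purifications, while its FLAG and His portions are in turn occupied by resin. That is not formally excluded, but it is much less likely than binding to the far larger REIIBP portion.

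What about excess bait? Overexpression artefacts usually arise when a protein greatly outnumbers its normal partners or spills into other compartments. H929 cells already make REIIBP, and our tagged copy is below that level, so the total rises by less than twofold. That could modestly increase an existing association but is unlikely to create one.

We should shortlist the SMN complex as a strong candidate partner of REIIBP. The five proteins count as one associated complex, and we cannot say which subunit makes contact or whether another protein or RNA bridges them. Co-immunoprecipitation of the endogenous proteins from parental H929 cells, with and without nuclease, is the natural follow-up, and the purification can proceed as planned.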